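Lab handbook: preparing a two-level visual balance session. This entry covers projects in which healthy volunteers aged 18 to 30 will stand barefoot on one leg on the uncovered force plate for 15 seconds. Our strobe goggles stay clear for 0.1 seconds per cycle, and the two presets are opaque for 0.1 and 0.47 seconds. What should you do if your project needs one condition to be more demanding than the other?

1. Pilot both presets in both orders, with eyes-open and eyes-closed trials. In this task, the higher preset can fail to add sway when given second. The cause is unknown, and practice is one possibility.
2. Report occlusion, opaque / (clear + opaque), and frequency, 1 / (clear + opaque). Our presets give 50% at 5 Hz and 82.5% at 1.75 Hz, so they differ in more than occlusion.
3. Compare failures as well as sway velocity, because discarded attempts may contain the worst sway.
4. Add familiarization if whichever preset comes first is worse. If the higher one is otherwise no harder, try milder settings or flicker-free dimming, and pilot again, since neither is a proven fix.
5. Counterbalance the main sessions where safe, so practice does not favor one preset. Analyze presets as categories, using percent change from normal vision.
6. Use the presets as steps only if the higher is reliably harder in both orders. Otherwise, keep one preset and move from 110 to 60 kg/m³ foam, which does grade difficulty.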